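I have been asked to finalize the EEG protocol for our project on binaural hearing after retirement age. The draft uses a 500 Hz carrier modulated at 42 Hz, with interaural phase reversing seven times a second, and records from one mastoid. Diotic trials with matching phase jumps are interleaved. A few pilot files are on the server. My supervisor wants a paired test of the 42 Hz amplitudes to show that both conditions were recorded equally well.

That test assumes that only the envelope response occupies the bin. But the reversal response has harmonics, and 6 × 7 = 42, however long my epochs are. A small harmonic H at relative phase φ shifts the amplitude by roughly H cos φ, which a paired test can catch. Although single phase changes can suppress this response, with regular reversals I should expect a modest rise, even in flawless recordings.

My main edit will be to modulate at 84 Hz, where the harmonics should have faded enough to make the comparison safer.

For the pilots, I will average complex spectra from four-second epochs and inspect the harmonic series in both conditions. Are the dichotic peaks at 35 and 49 Hz about as large as the condition difference at 42 Hz? If so, I will report envelope encoding from diotic trials and assess quality from nonharmonic bins and rejection rates. Subtracting magnitudes would ignore phase.

I will describe overlap only as plausible, since its role is untested and modulation of the envelope response could also produce those neighbors.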